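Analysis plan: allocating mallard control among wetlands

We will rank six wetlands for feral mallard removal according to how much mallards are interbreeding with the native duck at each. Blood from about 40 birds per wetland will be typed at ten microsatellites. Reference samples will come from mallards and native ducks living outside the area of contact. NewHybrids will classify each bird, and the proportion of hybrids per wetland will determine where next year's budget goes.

**Calibration.** A panel of this size can classify pure birds as hybrids, which could direct money to a wetland with no interbreeding. Before ranking, we will use hybriddetective to generate both pure classes, F1s, F2s and both backcrosses from the references. These will be analyzed under the field settings to obtain a false call rate and a hybrid detection rate.

**Stability.** Field birds will be analyzed wetland by wetland, all together, and with alternative reference subsets. Each wetland's hybrid proportion will be tabulated beside the false call rate for every run.

**Decision rule.** Provided that false calls are rare and detection is high, we will accept interbreeding at wetlands that consistently and greatly exceed the false rate. If detection is poor, no wetland will be declared free of hybrids on these markers.

**Unresolved calls.** Where the rule is not met, we will try a stricter cutoff and retype flagged birds, with references of both species, at thousands of SNPs. Interim reports will call these birds putative hybrids.

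**Allocation.** The budget ranking will use only proportions that satisfy the decision rule or have been confirmed by SNPs.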